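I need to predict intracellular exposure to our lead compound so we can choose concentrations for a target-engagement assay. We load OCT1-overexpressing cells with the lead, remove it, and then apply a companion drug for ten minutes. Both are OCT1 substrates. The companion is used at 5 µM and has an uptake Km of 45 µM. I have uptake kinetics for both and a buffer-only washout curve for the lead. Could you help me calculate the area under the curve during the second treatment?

Measure the lead's washout with the companion present, and integrate that curve before choosing concentrations. Adjusting your buffer curve for 10% outside occupancy would suggest slightly lower exposure. Yet a second substrate at low occupancy can inhibit export and leave about twice as much compound inside by two minutes. Until you have data, carry that scenario alongside no change and faster loss. It has little evidence behind it for pairs in general.

1. Work out how much companion could enter: concentration inside = Vmax × 0.1 × time/cell water volume. This upper estimate may far exceed 5 µM, and the uptake Km cannot tell you what it does at the inner face.

2. Assay uptake of 2 µM lead with 20 µM companion, then reverse them. Compute percent inhibition = 100 × [1 − (treated − empty vector)/(untreated − empty vector)].

3. Allow results below 0% and above 100%. Consistently negative results favour the higher-exposure scenario and should be confirmed with both drugs varied from about 0.3 to 50 µM. Results above 100% may signal faster efflux. Finding no inhibition leaves the question open.

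4. Collect the essential data by preloading for 60 minutes, washing twice, and adding buffer or 5 µM companion. Quantify the lead at 2, 5 and 10 minutes and tabulate companion-to-buffer ratios.

5. Include zero, 15 and 30 seconds to capture the early area. Use single rate constants only if the curves support them, with ln(ratio) = (k_buffer − k_treated) × t. A ratio that rises abruptly and flattens rules that model out.

6. Run empty-vector cells in parallel and measure intracellular companion. Expect any OCT1 effect to shrink if the lead leaves mainly by diffusion.

Then sum (C1 + C2)/2 × (t2 − t1) over successive intervals, and base your assay concentrations on the area measured with the companion.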